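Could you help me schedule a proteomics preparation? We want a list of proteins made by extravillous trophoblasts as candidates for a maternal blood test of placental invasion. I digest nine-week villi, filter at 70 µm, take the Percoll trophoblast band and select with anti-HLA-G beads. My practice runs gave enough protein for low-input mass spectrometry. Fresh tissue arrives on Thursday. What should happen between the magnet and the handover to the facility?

Set aside most of that time for separating the eluate by size. Digested villi shed syncytiotrophoblast fragments that are weakly HLA-G positive and can come through your filter, gradient and beads. Each is much bulkier than an extravillous trophoblast (EVT) and rich in secreted hormones. Direct lysis could therefore put syncytial proteins on your candidate list, and repeating the selection may capture the same fragments.

1. Recover the bound material in about 1 mL cold buffer and keep it on ice.
2. Add Hoechst to a small sample and view it under bright field and fluorescence. Score several hundred objects as small mononucleated cells or large bodies with several nuclei in one cytoplasm. Measure both, expecting fragments of roughly 25–80 µm.
3. Spread the rest thinly in a dish and lift out the fragments with a micropipette under the microscope. Keep them as a syncytial comparison sample.
4. If they are too numerous, try a mesh between your measured sizes, probably near 20 µm. A 40 µm mesh lets smaller fragments through. Examine the retained material too, since fine meshes can cost you large EVTs.
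5. Count again. Seeing none in 600 objects places fragments below about 0.5% with 95% confidence. Reserve some cells for HLA-G and hCGβ staining.
6. Pellet at 300 × g for 5 minutes at 4°C, wash with 1 mL cold PBS and pellet again. Add further washes if your buffer contains albumin. Aspirate and lyse straight away in the facility's buffer.
7. Submit both fractions. The EVTs should show strong HLA-G and far less hCGβ than the fragments. Check vimentin, CD68 and hemoglobin beta for stromal, macrophage and red cell carryover.

Manual separation has only a small evidence base, and the mesh and volumes are unvalidated suggestions. Use Thursday's counts and protein yield to judge them before committing more tissue.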